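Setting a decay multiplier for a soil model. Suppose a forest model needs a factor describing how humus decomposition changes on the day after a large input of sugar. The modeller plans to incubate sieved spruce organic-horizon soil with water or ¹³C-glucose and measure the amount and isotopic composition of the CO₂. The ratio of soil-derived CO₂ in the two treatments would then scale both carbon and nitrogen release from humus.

A single factor would send nitrogen release in the wrong direction. A large pulse depresses this soil's first-day native respiration by roughly 10–30%, whereas gross nitrogen mineralisation rises about three- to tenfold. The microbes are probably extracting nitrogen from organic matter, and the CO₂ ratio may misstate even the sign of the change in decay. Measure the two fluxes in parallel.

1. Set up triplicates for water, a realistic dose and a high dose, such as 1,280 mg glucose per kg. Prepare one gas set and three extraction sets, each jar holding 10 g moist soil at 20 °C.
2. Add 1.0 mL of water or 6.0 atom% ¹³C-glucose. State the dose basis, since glucose and carbon masses differ 2.5-fold.
3. Mix 0.5 mL of 99 atom% ¹⁵NH₄Cl into every jar, supplying 3.2 mg N per kg.
4. At 0, 4 and 24 hours, measure CO₂ and its ¹³C. Each time, shake one extraction set for an hour with 50 mL of 1 M KCl per jar, and filter.
5. Diffuse the ammonium onto acid traps with 0.2 g MgO, shaking for about 72 hours. Determine its amount and ¹⁵N, confirming that it remains measurable.
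6. With A as atom% ¹³C of the glucose or respired CO₂, calculate native CO₂ = total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control).
7. With M as ammonium-N per soil mass, E as its atom% excess and t as time, calculate gross mineralisation = [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ). This assumes constant rates and no return of immobilised label, so keep within one day.

Express each response as amended minus control. If the signs differ, give the modeller both responses, and leave the decay multiplier unassigned until microbial biomass nitrogen and breakdown itself, such as protein depolymerisation, have been measured.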